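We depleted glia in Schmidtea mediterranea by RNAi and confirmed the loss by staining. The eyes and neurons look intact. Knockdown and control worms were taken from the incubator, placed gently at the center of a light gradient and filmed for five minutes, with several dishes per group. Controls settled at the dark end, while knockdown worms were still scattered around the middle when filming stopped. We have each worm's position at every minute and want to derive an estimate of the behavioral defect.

Compare knockdown and control positions directly, using the recordings you already have. The reason follows from how those positions arise.

Let higher scores mean darker positions, and call the midpoint M. A worm with no preference is equally likely to wander either way, so its expected position is M. Light avoidance adds a displacement A, giving controls a mean of M + A. If the knockdown removes an amount D at rest, its mean is M + A − D. Subtraction gives:

knockdown mean − control mean = −D.

Sometimes D is close to zero even though glia are missing. Such worms may falter only after sustained activity, possibly because neurotransmitters or waste accumulate, although that explanation is untested. Revealing this extra loss takes assays before and after about 20 minutes of shaking under direct light.

Here, however, worms fresh from the incubator remain around M for the full five minutes. D is already about as large as A, so there is hardly any preference left for stimulation to remove. The ordinary analysis is the right one.

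1. Keep every worm, including those that never reach the dark. Drop time zero, when position was set by the pipette.
2. For each group and minute, calculate t = (mean − M)/(s/√n), where s is the standard deviation and n is the number of independent units. Use dish means if worms shared a dish. Apply a Bonferroni threshold of 0.05 divided by the number of tests.
3. Estimate the difference between groups with a confidence interval, allowing for repeated readings and batches. Separate tests against M do not establish that the groups differ.
4. Extract speed and heading, since both immobile and disoriented worms can average M.

Report a phototaxis defect caused by the knockdown. Attributing it to glia requires further evidence, because the gene may also act in other tissues.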